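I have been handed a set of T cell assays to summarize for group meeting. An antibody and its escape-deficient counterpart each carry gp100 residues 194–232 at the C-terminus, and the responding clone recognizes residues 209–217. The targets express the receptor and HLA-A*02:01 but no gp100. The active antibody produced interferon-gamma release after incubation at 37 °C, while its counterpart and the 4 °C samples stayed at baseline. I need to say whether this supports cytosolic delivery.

Signals like this normally arise when cargo leaves an endosome, the proteasome cuts out the epitope's C-terminus, and TAP carries the peptide into the ER for trimming and loading. I know of a shortcut that would spoil that interpretation. If a fusion ends exactly where its epitope ends, it can occupy surface MHC-I without entering the cell.

Could ours do that? Subtracting 217 from 232 gives 15 native residues beyond the epitope, so its C-terminus is unavailable until something cuts it free. The shortcut is closed, as the quiet cold samples also indicate. Useful tail lengths are not well established across epitopes, but the warm response tells me that this one can be processed.

I therefore have no reason to request new constructs. I will subtract the untreated baseline, plot interferon-gamma against concentration for both antibodies, and show the variation between replicates. My slide will say that presentation depends on the antibody's escape function and supports delivery to the cytosol, just as the experiment was designed to test.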